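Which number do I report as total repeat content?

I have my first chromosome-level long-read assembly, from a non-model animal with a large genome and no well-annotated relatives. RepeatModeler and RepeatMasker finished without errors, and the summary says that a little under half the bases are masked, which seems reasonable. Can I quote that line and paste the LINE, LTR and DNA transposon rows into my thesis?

Run a dedicated tandem search before quoting it. Your library mainly describes interspersed elements, and RepeatMasker adds mostly short-unit repeats. Long satellites can evade both, leaving a reasonable-looking figure tens of percentage points too low in an array-rich genome. A tandem-poor genome will barely change, so there is no standard correction.

Make a copy with the interspersed hits hardmasked, then run `trf` (Tandem Repeats Finder) per scaffold using `2 7 7 80 10 50 500 -d -h -l 10`. Try 2000 in place of 500 on one chromosome, keeping it if it finds appreciably more. Convert to zero-based BED and merge, because arrays get reported repeatedly. Then calculate:

Repeat percentage = 100 × length of the union of TRF and RepeatMasker intervals / assembly length.

Show the newly found bases on a separate line, and softmask your original FASTA with the full union.

For the class rows, also run something independent, such as HiTE, and quote ranges. Classifications can diverge even when interspersed totals match.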